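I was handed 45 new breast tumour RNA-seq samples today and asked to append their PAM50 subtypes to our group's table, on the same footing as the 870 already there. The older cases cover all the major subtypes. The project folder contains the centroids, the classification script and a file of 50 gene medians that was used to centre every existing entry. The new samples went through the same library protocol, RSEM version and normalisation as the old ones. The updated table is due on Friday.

My first thought is whether these labels could depend on a random seed. That happens when each run draws its own reference tumours. Plenty of breast cancers lie almost equally close to two centroids, so even large draws with matched ER proportions disagree on something like one call in twenty. If I were building a reference, I would classify the full cohort once, average the subtype means equally for each gene, and recentre on that.

But the medians here are already in a file, and every existing entry used them. Nothing gets drawn, so there is no variation between runs to remove. The new samples were also processed in the same way, which makes the file applicable. A replacement reference would put them on a different footing from the rest of the table. I will use the ordinary procedure.

1. I will run our normal sample quality checks and match the 50 gene identifiers across the expression matrix, the medians and the centroids.
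2. I will apply the same log2 transformation as before, including the same offset.
3. I will subtract the stored median from each gene, without estimating anything from the 45 newcomers.
4. I will calculate each sample's Spearman correlation with every centroid and assign the highest.
5. I will record the runner-up correlation too, marking close calls so that anyone using the table can see them.
6. I will pass a few old samples through the script to confirm that it returns their recorded labels, then append the new rows with the name of the reference file.

A borderline tumour will still be borderline, and getting the same answer each time does not prove that the answer is biologically right. Still, I was asked for labels comparable with the existing ones, and the stored medians give me those.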